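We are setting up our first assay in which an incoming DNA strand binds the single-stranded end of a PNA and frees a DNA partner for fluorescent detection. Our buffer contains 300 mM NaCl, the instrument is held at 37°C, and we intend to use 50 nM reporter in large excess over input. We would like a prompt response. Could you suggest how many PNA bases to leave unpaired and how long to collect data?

Leave ten bases unpaired and initially collect for an hour, reading every 15–30 seconds. The familiar six-base plateau at 10⁶ M⁻¹s⁻¹ belongs to all-DNA systems and would overestimate your speed tenfold or more. PNA toeholds keep improving through ten bases, yet barely approach 10⁵ M⁻¹s⁻¹.

Estimate the time to 90% signal as 2.3/(kR), where R is reporter concentration. Yours comes to eight minutes at that optimistic rate, or 26 minutes at 3 × 10⁴ M⁻¹s⁻¹. Few sequences underpin these figures, so time a pure input against an independently established endpoint before shortening the run.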